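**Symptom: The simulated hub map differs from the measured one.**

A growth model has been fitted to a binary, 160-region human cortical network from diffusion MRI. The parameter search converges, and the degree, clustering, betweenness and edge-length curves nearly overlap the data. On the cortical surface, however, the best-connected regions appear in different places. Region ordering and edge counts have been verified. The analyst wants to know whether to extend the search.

**Likely cause:** The fit criterion, max(KS), mostly rewards short-range structure. At matched lengths, misplacing short edges disrupts clustering and draws the larger penalty, while misplacing long edges moves hubs more. Further searching on that criterion is unlikely to help.

**Action:** Calculate the proportion of real edges reproduced in three length bands, divided at roughly 30 and 90 mm. Report it alongside the regional degree rank correlation. If short edges are recovered but long ones are nearly all missed, withhold claims about hubs and reconsider the wiring rule.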